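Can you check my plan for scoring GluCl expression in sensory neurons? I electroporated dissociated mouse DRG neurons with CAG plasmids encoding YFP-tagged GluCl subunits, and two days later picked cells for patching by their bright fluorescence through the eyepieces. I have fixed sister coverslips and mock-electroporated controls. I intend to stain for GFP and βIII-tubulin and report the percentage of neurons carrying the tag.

Go ahead with the staining. Tagged GluCl can be too faint to count in ganglia after intrathecal AAV, and then hybridisation for its mRNA is the better readout. Your cultured cells are already bright by eye, so protein is plentiful enough. Stain the mock and transfected coverslips together, image randomly chosen fields at the same settings, and set one cutoff from the mock background. Divide GFP-positive neurons by all βIII-tubulin-positive neurons, and report a percentage for each independent culture.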